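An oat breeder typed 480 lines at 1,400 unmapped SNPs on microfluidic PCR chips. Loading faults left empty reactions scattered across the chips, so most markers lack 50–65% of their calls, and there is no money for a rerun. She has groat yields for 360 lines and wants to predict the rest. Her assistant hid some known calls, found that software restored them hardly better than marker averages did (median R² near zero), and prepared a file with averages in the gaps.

**1. Cross-validating yield prediction should decide how the gaps are filled. How is that done?**

Prepare mean-filled and random forest versions of all 480 lines, without phenotypes. For the latter, start from means and update each marker's gaps, least missing first, with 100 regression trees fitted to its observed calls from the other markers. Keep fractional values. Run up to ten passes, reverting to the previous matrix when Σ(new − old)²/Σnew² first rises. Fit GBLUP to both versions on identical, repeated folds, and choose the one whose predictions correlate better with withheld yields, also checking within subpopulations.

**2. Why doesn't the assistant's test settle it?**

It measures recovery of single calls. Prediction pools relationship information across markers, so faint signals may add up, whereas averages pull every line toward the population center.

**3. Doesn't so much missing data make forests pointless?**

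No. Their advantage over means tends to be largest under heavy missingness, just where recovery looks worst. A gain is not guaranteed, which is why she runs the comparison.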